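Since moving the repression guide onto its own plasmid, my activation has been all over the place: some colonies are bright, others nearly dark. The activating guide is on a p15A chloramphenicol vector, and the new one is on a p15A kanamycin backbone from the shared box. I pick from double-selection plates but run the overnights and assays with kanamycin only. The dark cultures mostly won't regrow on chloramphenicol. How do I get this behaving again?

Your two p15A plasmids are incompatible. They share replication control, so with kanamycin alone, cells lose the activating plasmid and go dark, which explains the failed regrowth on chloramphenicol.

- Move the repression guide to a compatible origin, such as ColE1, CloDF13 or pSC101, that your dCas9 and reporter plasmids don't use. Favor lower copy so it doesn't hog dCas9.
- Alternatively, put both guides on the original p15A vector, each with its own promoter and terminator.
- Retransform fresh cells and keep every antibiotic in both overnights and assays.

Until then, double selection (25 µg/mL chloramphenicol and 50 µg/mL kanamycin) will help, but the plasmid ratio will still drift, so repeat any measurements after rebuilding. Six to eight similarly bright colonies would be good confirmation of the fix.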